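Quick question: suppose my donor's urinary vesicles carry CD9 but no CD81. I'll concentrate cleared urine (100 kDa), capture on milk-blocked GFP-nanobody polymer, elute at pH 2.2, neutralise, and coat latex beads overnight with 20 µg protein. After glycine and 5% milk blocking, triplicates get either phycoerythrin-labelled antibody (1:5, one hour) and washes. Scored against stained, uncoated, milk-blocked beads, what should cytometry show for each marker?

Latex adsorbs almost any protein, so the thing to weigh is whether stuck antibody or non-vesicular material could light up the beads. Glycine and milk block the remaining sites, washing removes unbound antibody, and your reference beads get the same block and stain. Binding to latex or milk is therefore already in your baseline. A false CD81 signal would need something in the eluate that retains that antibody. Taking your polymer to carry GFP-tagged nanobodies against vesicle surfaces, affinity capture should leave little free urinary protein or aggregate to do so. Brief acid elution followed by neutralisation should also leave CD9 recognisable.

Expect a clear phycoerythrin shift for CD9 in all three replicates, with a higher median fluorescence and more beads above the control gate. The CD81 histogram should essentially overlap its stained, uncoated control. Each bead carries many vesicles, so the shift reflects the pooled preparation, which should read as CD9-positive and CD81-negative.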